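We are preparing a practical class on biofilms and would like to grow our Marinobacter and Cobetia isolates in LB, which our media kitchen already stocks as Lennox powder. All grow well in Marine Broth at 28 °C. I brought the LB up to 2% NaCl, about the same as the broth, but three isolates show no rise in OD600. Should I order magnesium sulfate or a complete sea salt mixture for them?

Try more plain NaCl before buying either. Marine Broth contains additional salts, so your LB is less saline overall, and an organism's salt requirement can itself vary with the base medium. In Halomonas, moving to 8% NaCl recovers most strains that fail in low-salt LB. That guidance comes from one genus, so you will need to check it on each of your isolates.

Lennox LB already has 5 g NaCl per litre. Add 75 g to reach 8%, and run it beside your 2% recipe and a Marine Broth viability control. Since 8% could be too high for your organisms, a 5% tube is a sensible extra.

Preculture in each recipe at 28 °C, waiting up to a fortnight from frozen stock. Then dilute replicates to OD600 0.05 and follow them until they level off, using a blank for each recipe. Compare peak density and the slope of ln(OD600) over at least two hours of exponential growth, and passage each isolate again in its best recipe.

Keep any remaining failures in Marine Broth. Those are the ones worth testing with magnesium, which you can call a requirement only if it restores growth.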